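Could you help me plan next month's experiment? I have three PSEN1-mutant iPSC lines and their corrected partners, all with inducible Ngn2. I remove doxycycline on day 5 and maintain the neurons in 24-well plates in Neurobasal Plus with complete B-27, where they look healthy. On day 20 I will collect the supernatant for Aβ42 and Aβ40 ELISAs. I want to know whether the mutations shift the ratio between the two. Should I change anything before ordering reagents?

Your culture plan can stay as it is. I would suggest B-27 minus antioxidants from day 5 if you were comparing respiration or oxidative stress, because antioxidant-rich medium can mask those phenotypes in young presenilin-mutant neurons. Your readout is secreted amyloid, which reflects how gamma-secretase processes its substrate and can be measured in complete medium.

1. Plate each mutant beside its corrected partner at equal density, and schedule at least three independent differentiations.

2. Induce for five days, then move to your usual medium. Use one supplement lot and feed all lines every three days.

3. On day 17, give every well the same volume of fresh medium. Incubate some medium without cells as a blank.

4. On day 20, collect into low-binding polypropylene tubes, since amyloid peptides stick to surfaces. Spin out debris and freeze single-use aliquots at −80 °C.

5. Fix the cells, count nuclei and stain for maturation markers, so that you can recognize unequal survival or differentiation.

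6. Try a few dilutions first, because Aβ42 is much less abundant than Aβ40. Then run samples, blanks and standards in duplicate, keeping each pair of lines on the same ELISA plate.

7. Correct for background and dilution, and divide Aβ42 by Aβ40 for each culture well. Also report each peptide relative to cell number, which shows which one moved.

8. Average the wells within each differentiation, and compare each mutant with its own partner.

Use the first batch to confirm that both peptides fall within their standard curves. If you later add mitochondrial measurements, be aware that labs have had mixed results with antioxidant withdrawal, and compare both supplements in your own lines. For this order, complete B-27 is the only version you need.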